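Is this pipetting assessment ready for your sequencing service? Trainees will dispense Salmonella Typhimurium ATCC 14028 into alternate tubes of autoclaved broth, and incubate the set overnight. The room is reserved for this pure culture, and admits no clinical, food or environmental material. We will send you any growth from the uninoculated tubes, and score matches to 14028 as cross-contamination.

Yes, it is ready. Attributing a match to the nearest stock can be unsafe when the same type could have arrived in the sample. Descendants of 14028 circulate with essentially unchanged core genomes, possibly after repeated escapes, so a matching isolate from stool or lettuce may be a true finding.

For that to happen, however, outside material has to bring the organism in. Your broth starts sterile and the room receives no specimens, which leaves the culture that the trainees are dispensing.

Send us purified colonies and a sample of the stock. We will run the standard comparison, and you can score each match as planned.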